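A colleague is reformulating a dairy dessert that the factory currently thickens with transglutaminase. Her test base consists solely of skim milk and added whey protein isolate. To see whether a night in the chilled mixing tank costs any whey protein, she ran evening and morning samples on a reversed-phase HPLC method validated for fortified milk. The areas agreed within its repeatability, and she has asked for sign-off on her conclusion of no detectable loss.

Check first whether the analysed material ever met the enzyme. Where transglutaminase has cross-linked milk proteins, the products probably co-elute with whey proteins, and steady peaks can disguise a fall in monomers. A claim of preservation then needs a different separation, such as SDS-PAGE.

Her base contains only milk and isolate. The enzyme belongs to the factory recipe, so its products cannot be contributing to her peaks. She used the method within its validated scope, and comparing areas is appropriate. I would approve the conclusion as written, without further measurements.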